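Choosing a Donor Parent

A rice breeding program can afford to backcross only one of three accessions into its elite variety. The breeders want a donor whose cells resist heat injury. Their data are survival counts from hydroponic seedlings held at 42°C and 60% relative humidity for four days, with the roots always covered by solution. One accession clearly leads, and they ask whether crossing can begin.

These counts cannot yet identify the donor. During prolonged heat, transpiration can outrun uptake and fatally dry the shoots even with submerged roots, so the leader may simply conserve water. Retest all three accessions and the elite variety at both 60% and near-saturated humidity, choosing durations that avoid universal death or survival. Humid air can save seedlings even though it suppresses evaporative cooling. An advantage that shrinks there implicates water retention, while one that persists suggests additional protection. Favor a donor that stays ahead, and verify field and flowering performance separately.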